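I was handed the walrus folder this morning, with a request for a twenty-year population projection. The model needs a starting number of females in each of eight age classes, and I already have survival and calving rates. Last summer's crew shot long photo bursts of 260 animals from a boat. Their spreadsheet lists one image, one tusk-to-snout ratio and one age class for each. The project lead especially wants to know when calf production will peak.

The timing of that peak depends on the starting ages, and each age rests on one picture. I doubt I could spot a modest tilt in an isolated image. Since projected length is true length times the cosine of the tilt, some tusks will have measured short. My model would give those females too many breeding years ahead and might predict a calf boom from animals that have already matured.

So the bursts come first. I will compare all frames of each animal, even where the chosen one looks fine, take the tusk view nearest to perpendicular, and recalculate the ratio. I will use snout width and its thresholds head-on, and snout depth and its thresholds side-on.

I should allow for something like a third of the classes changing, though that is too poorly established to apply as an adjustment. I will record my own signed changes and run the projection from both sets of ages.

If the bursts offer too little variety, I will collapse to 0–2, 3–5 and 6+ years and warn that the starting population is probably too young.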